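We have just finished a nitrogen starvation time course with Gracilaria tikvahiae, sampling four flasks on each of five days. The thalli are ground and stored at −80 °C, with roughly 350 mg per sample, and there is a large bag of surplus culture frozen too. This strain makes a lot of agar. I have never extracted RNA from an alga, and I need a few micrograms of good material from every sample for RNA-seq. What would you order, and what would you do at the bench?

Most people would reach for CTAB and lithium chloride, or a kit designed for polysaccharide-rich plants, fearing that agar will block a column. With Gracilaria, either choice is likely to waste your limited powder. Order plain silica RNA columns and guanidine hydrochloride, or a standard plant RNA column kit. You should get something like four or more times what CTAB would deliver, and usually in better condition.

Let the type of seaweed guide you. Kelps and wracks need CTAB because they combine plentiful phenolics with alginate. Your red alga has less of what interferes, so it probably gains more from immediate RNase inactivation and from skipping a slow, lossy precipitation.

Here is the bench procedure if you make your own solutions.

1. Make up 8 M guanidine hydrochloride containing 20 mM MES and 20 mM EDTA.
2. Weigh 150–200 mg of powder without letting it thaw, add 0.5 mL of that solution and immediately vortex for 60 seconds.
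3. Give the tube five minutes at 15,000 g at room temperature, and take only the clear supernatant.
4. Add the same volume of absolute ethanol, mix, and put it on the column. Centrifuge for 60 seconds at 8,000 g.
5. Rinse with 400 µL of 3 M sodium acetate, then 500 µL of 70% ethanol, then another 500 µL of 70% ethanol. Centrifuge as in step 4 after each.
6. Spin the empty column for five minutes at 13,000 g, and elute with 20 µL of water.
7. Finish with a DNase digestion.

Rehearse on three aliquots of one surplus powder, with CTAB alongside if you want a direct check. Experience with agar producers is still narrow, and starved tissue may behave differently. Once you have enough RNA, favour intactness over extra yield, and look for 28S/18S of at least 1.0. Expect absorbance ratios close to 2, but distrust them in extracts weaker than about 80 ng/µL.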